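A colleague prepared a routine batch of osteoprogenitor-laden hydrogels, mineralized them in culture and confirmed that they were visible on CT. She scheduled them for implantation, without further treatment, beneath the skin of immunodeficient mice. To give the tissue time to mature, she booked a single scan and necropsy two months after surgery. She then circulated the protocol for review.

The two-month endpoint risks missing the mineral altogether. These gels receive no osteoinductive factor, and in that setting cultured mineral can resorb after about five weeks, however clear it looked before surgery. She should scan at weeks 1, 2 and 3 and complete necropsy by week 3. If the work requires mineral at two months, she should add BMP-2 at implantation. Because the supporting evidence is limited, a few animals scanned weekly through week 5 should confirm the window for her own gels before she commits the full batch.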